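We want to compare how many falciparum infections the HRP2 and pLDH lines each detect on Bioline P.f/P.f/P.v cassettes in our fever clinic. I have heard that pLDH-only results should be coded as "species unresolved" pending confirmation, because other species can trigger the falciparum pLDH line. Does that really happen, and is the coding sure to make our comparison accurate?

Yes, it happens: some malariae and ovale infections give that line alone on this kit, which would exaggerate pLDH's extra falciparum yield. And yes, four-species PCR or expert microscopy can sort them out. Not all labs get the same results, so run your lots against PCR-confirmed infections.

The coding itself is sensible but has not been shown to improve accuracy. Without follow-up, it would undercount falciparum where hrp2/3 deletions are common. Use it temporarily, give prompt treatment covering falciparum, and credit pLDH with an extra detection only once falciparum is confirmed.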